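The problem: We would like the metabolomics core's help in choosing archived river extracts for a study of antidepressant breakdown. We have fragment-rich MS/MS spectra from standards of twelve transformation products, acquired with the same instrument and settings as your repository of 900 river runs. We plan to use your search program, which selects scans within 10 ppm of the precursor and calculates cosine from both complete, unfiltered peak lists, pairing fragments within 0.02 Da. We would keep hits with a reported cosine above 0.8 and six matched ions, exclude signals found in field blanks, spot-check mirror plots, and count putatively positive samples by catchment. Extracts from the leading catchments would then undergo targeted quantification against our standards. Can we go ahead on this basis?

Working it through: What they will write down is a count of putatively positive samples per catchment. To add one to that count, a compound has to be extracted, ionize, be selected for fragmentation and give a spectrum resembling its standard. I want to see where the count could part company with real occurrence.

Could a high score come from a poor match? That would worry me if the program discarded unmatched peaks, because a few coincidences in a crowded scan could then look excellent. But it uses both complete peak lists, so unexplained intensity lowers the cosine. One dominant ion could also carry a score, but the references are rich in fragments, six ions must match, and mirror plots will be inspected. The shared instrument and settings remove most of my concern about differing fragmentation.

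Could a good match come from the wrong source? Field blanks address contamination from sampling and handling. A close isomer could still pass, but they call the hits putative, and targeted analysis against standards will bring retention time to bear on identity.

Could the compound be present without a hit? Certainly, if a weak precursor is never selected or a co-isolated compound drags its score down. Dirtier catchments therefore risk being undercounted. That would matter for a claim of absence or an estimate of prevalence, but they are choosing promising extracts, and favoring strong, clean signals suits that purpose. Heavily sampled catchments may likewise collect more hits, yet those also offer more positive extracts to work with. Counting samples instead of scans already stops repeated fragmentation from inflating the tally.

So the plausible cost is overlooking some useful extracts or spending a few injections on an isomer, while the concentrations that support their conclusions will come from a separate measurement. I am fairly confident that the screen does the job they need, and I will tell them to go ahead as proposed.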